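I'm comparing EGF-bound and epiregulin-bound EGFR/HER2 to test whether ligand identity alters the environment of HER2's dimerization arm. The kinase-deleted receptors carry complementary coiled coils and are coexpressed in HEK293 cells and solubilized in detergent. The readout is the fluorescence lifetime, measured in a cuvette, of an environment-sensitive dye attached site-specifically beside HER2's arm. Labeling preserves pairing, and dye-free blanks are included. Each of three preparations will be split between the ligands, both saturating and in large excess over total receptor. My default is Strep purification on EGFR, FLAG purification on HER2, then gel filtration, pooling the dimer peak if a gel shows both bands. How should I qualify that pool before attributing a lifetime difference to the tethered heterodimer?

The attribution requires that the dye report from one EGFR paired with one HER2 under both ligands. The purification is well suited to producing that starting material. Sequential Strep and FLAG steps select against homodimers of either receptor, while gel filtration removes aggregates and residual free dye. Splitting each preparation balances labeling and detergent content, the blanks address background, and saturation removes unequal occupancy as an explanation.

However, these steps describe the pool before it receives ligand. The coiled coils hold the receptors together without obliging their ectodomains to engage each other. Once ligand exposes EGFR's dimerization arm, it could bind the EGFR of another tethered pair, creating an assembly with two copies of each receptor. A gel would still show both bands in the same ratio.

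That reaction, though, must compete with a partner already held close by. One molecule confined within about 10 nm has a local concentration of a few hundred micromolar, whereas lifetime measurements ordinarily need only submicromolar dye. The estimate is rough, but it gives even a weak internal contact a large advantage, and nothing described suggests that larger assemblies take over.

The more useful question is whether anything the purification lets through could contribute photons. Two gel bands do not prove that every particle contains both receptors, so some EGFR homodimers might remain. But the dye is attached only to HER2, which has little tendency to pair with itself. EGFR homodimers would be dark, apart from background covered by the blanks. They could not alter the result through normalization either, because lifetime comes from the shape of the decay and is never divided by total protein. They would bind ligand, but both ligands are in large excess over total receptor, so the heterodimers stay saturated.

I would therefore use the default: Strep, FLAG and gel filtration, pooling the dimer peak when both bands are present. A lifetime difference that repeats across the three split preparations can reasonably be attributed to the tethered heterodimer.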